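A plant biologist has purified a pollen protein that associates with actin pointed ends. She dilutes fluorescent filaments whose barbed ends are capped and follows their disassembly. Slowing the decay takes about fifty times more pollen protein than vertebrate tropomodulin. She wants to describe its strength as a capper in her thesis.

**1. Can she call it fifty times weaker?**

She can say so only about preventing subunit loss. A capper may block addition at a hundredfold lower concentration, enough to overturn her ranking. Evidence for such gaps is limited to one family in vitro, so her protein could also be weak at both jobs.

**2. Which experiment decides?**

She should titrate both proteins against elongation, starting at a few nanomolar and continuing past each midpoint. Micromolar doses alone might all be saturating. She preincubates each dose with 0.8 µM F-actin and 8 nM capping protein, then supplies 2 µM monomers (8% pyrene-labeled) in polymerization buffer. Initial slopes, relative to seeds without either test protein, are fitted to r = 1 − A·c/(K + c), where c is dose, A is maximal inhibition and K is the midpoint.

**3. What belongs in the thesis?**

Both comparisons belong there, with apparent dissociation constants for elongation and half-maximal inhibitory concentrations for disassembly. If only the elongation value is low, her protein blocks growth potently but protects shrinking ends poorly.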